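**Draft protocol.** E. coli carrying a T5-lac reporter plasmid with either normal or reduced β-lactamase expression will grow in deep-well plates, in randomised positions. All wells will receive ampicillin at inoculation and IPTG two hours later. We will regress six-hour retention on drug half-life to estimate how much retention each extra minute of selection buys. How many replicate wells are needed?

**Comments.** Edge effects would ordinarily be the first objection, but randomisation keeps them from systematically favouring either construct.

The predictor, however, is being varied by a means that changes something else too. A regression then loads both effects onto the recorded variable, and extra replicates only tighten the interval around a misleading slope.

Wells with durable ampicillin will also hold cells making less marker, so the slope may overvalue selection. In induced T7 cultures, much the same retention gain can occur with no ampicillin, making burden the likelier, though unconfirmed, cause. Suspect that here, and allocate wells to an antibiotic-free control before crediting the drug.

1. Cross both constructs with and without ampicillin and IPTG. Begin with four independent cultures per condition, or 32 wells.
2. Sample at induction, every few hours and overnight.
3. Divide selective by plain-agar counts, using a dose that kills the host and spares carriers, possibly 20 µg/mL.
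4. Replace the regression with the retention gain, new minus original, in each medium, and set final replication from its scatter.
5. Attribute a role to selection only if the gain is smaller without ampicillin.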